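A plankton ecologist who sees symbionts glowing orange in one diatom species naturally assumes that diatoms without the glow are vacant. But in some Hemiaulus blooms the symbiont fluoresces red, for reasons still unknown. Gently crushing live cells reveals it by shape.

A geneticist may likewise trust primers to find every transcript joined to an inserted reporter gene. When splicing cuts out their binding site, they miss transcripts that still encode the reporter. Both workers have equated a thing with a marker that only some of its forms display.

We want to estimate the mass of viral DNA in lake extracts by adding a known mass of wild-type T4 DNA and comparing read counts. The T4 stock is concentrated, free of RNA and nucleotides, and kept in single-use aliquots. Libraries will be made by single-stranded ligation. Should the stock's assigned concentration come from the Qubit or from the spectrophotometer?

Every estimate will rest on a standard that differs chemically from the material used to calibrate the assay. A selective detector may register only part of such a variant. T4's glucosylated, hydroxymethylated cytosines make it the counterpart of the red symbiont or shortened transcript, with the dye as the fallible marker.

Suppose that a nominal 1 ng spike really contains 3 ng, and joins 90 ng of lake DNA. With equal recovery, lake reads outnumber spike reads thirty to one, and we report only 30 ng.

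Qubit does appear to under-read T4 by about this factor, probably because the modification disturbs the dye. Nor should we expect library losses to cancel the excess, since ligation recovers T4 fairly well and severe dropout belongs to multiple displacement amplification. Assign the concentration by absorbance. Unlike seeing a symbiont directly, this is an imperfect reference, and a modest library penalty may remain. Sequence an absorbance-balanced mixture of T4 and unmodified DNA to estimate that penalty before converting reads into nanograms.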